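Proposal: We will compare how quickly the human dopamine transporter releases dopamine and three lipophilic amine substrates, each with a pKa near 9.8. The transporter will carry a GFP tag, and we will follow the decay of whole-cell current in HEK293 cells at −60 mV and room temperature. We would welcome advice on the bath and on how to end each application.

Review: Your clock starts when the external supply stops, yet these compounds can cross membranes unassisted. Anything that soaks into a compartment during exposure can seep back afterwards and sustain the response. Here the neutral base would load the cell, then escape and reactivate the transporter. You could mistake the emptying of the cell for slow release from the protein.

This can happen at the serotonin transporter, although results differ between laboratories, so treat it as a suspicion to test in yours. Record from the outset in MES-buffered bath at pH 5.5, which cuts the neutral fraction about 80-fold relative to pH 7.4. Keep the pipette at pH 7.2, and confirm that dopamine currents tolerate the acid.

Even then, decay in buffer may mislead. Apply each substrate for 5 seconds at five to ten times Km, then switch within 100 ms into saturating blocker. The serotonin transporter protocol uses 100 µM cocaine, but verify that it acts fast enough here. Treat dopamine identically. The entire difference may vanish, and only slowness that survives supports slow release or a slow conformational step.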